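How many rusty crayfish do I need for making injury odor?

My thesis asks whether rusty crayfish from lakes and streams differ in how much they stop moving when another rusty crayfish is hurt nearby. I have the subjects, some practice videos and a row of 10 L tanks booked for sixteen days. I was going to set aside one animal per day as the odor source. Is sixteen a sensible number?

You may need only three, plus a few for a pilot. With daily donors, you cannot tell an unusual donor from an unusual day. In northern crayfish, pooled wound rinse avoids this because it tolerates dilution and about a month of freezing. Yours is a different species, and reports on freezing conflict, so test it first.

Chill three donors, with both sexes represented, for ten minutes, then kill them with a midline split. Slice through both claw palms and three abdominal joints and run 10 mL of water over each cut face. Filter, mix and immediately freeze day-sized tubes at −20°C.

Now compare fresh rinse, thawed rinse and water, diluting both rinses tenfold and giving 20 mL per tank. Time movement for five minutes before and after dosing, with food odor preceding both periods, and compute (after − before)/before.

If both rinses score similarly and below water, thaw a tube daily, use it within 3.5 hours and keep running controls. If even fresh rinse fails, you have learned nothing about freezing, so revisit the dose and assay.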